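A device maker would expect a well-molded microchannel to carry its intended flow. In a water-softening polymer composite, however, soaking and heat sealing can take away half the depth or more, so early inspection flatters the device.

Likewise, a virologist may see normal cytomegalovirus binding on ice and decide that an inhibitor spares attachment. Yet fewer particles may stay at body temperature, possibly because cold binding reports only initial tethering. Both inspections precede a harder test.

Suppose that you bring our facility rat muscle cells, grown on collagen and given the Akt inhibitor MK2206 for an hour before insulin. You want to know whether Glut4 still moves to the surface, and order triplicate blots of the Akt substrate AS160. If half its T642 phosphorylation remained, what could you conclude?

This measurement also stops short of the outcome, so it misses failures elsewhere. Like the unsealed channel or tethered virus, the band could promise function that is already lost, prompting you to overdose.

In mouse adipocytes, MK2206 can stop translocation despite substantial T642 phosphorylation. That finding is unexplained and varies between laboratories, so in muscle it is a suspicion to test. We recommend imaging surface HA on unpermeabilized cells expressing HA-Glut4-GFP, across 0.01 to 10 µM, with and without insulin. Select the lowest dose that returns translocation to basal. Then verify rescue at that dose with Akt2-W80A, whose resistance is established up to 1 µM.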